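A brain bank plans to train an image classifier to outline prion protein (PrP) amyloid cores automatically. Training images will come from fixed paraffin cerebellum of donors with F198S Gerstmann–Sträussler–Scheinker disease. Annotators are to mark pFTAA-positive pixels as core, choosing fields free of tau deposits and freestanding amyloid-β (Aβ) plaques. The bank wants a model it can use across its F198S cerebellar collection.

Question 1. What would the classifier learn from these annotations?

It would learn to outline rims and reject real cores. In fixed F198S cerebellum, both pFTAA and HS-84 illuminate the surroundings of a core and leave the core dark. Additional training images would only reinforce the error.

Question 2. Does the choice of fields at least guarantee that the marked pixels are PrP?

No. Aβ can surround cores even where it forms no plaques of its own. Its matching pattern makes it the probable source of the fluorescence, though diffuse PrP is there too.

Question 3. How should the bank produce its training labels?

It should use thioflavin S images, in which cores are visible. Annotators should confirm each core against mid-region PrP immunostaining on a neighbouring section, without copying that much larger outline. Since thioflavin S can blend an Aβ rim into the core, they should consult an Aβ immunostain on another neighbour when drawing boundaries. The bank should train on these confirmed outlines, with rims as a separate class.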